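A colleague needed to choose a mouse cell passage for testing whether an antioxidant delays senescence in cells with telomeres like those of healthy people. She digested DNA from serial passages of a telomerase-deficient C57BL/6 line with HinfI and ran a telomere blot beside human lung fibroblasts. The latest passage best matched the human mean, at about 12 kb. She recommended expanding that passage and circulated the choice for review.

The match is between HinfI fragments from two different species. Mouse fragments include roughly 10 kb of subtelomeric DNA, whereas human ones include only a few. Her chosen cells may therefore have very little repeat DNA left, and the antioxidant would be tested in cells much nearer telomere failure than intended.

She should choose again using repeat lengths. This requires running wild-type DNA and her passage series on one gel, equally loaded by fluorometry after digestion. For each lane, background-subtracted intensities ODᵢ at lengths Lᵢ yield signal I = ΣODᵢ and mean M = I/Σ(ODᵢ/Lᵢ). Provided the relationship is linear, fitting M = S + kI gives the subtelomeric length S at zero signal. The right passage is the one whose M − S matches the human repeat length, obtained with a separate offset or by sequencing. It will probably be an earlier one.

Before expansion, she should confirm that match by quantitative FISH on mixed mouse and human metaphases. Her original choice lies so near the likely offset that sizing it reliably calls for nanopore sequencing.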